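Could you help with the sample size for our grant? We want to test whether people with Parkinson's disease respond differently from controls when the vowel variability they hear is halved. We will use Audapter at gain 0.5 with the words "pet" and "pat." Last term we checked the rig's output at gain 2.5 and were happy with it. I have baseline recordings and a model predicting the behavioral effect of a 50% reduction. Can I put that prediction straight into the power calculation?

Your output check was at gain 2.5, which cannot validate attenuation. Tracking and filtering errors matter little beside magnified deviations, but can dominate reduced ones. Gain 0 itself may leave about half the natural deviation, so 0.5 will probably remove too little and could leave you underpowered. Evidence is limited to one implementation and does not cover intermediate gains, so I would pilot before calculating.

First, record microphone and headphone audio at gains 0 and 1 in people from both groups. Extract formants with a separate offline tracker, averaging both signals over 40–60% of the vowel, plus 5–30% if online correction matters.

Next, compute c = 1200 × log2(F / baseline median) from offline medians for each person, vowel and window. Take D = sqrt(c1² + c2²), then each person's R = mean heard D / mean produced D. Confirm that gain 1 gives approximately 1, and inspect the tracks.

Finally, stay near gain 0 unless R falls clearly below 0.5. Feed the measured reduction into your model, and base recruitment on that prediction.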